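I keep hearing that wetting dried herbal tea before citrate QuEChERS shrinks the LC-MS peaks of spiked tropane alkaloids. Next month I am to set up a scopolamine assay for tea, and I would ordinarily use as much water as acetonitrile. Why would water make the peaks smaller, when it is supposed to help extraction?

I should expect smaller peaks than with acetonitrile alone, but I can't assign the cause. The alkaloids are protonated at citrate pH and might stay in the water layer I discard. Alternatively, water might pull out more compounds that suppress ionization. Spiking before and after extraction, both wet and dry, will separate loss from suppression. No spike can tell me about release from tissue, so I also need naturally contaminated tea extracted each way. I'll build the assay without water and add it only if my comparison justifies it.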